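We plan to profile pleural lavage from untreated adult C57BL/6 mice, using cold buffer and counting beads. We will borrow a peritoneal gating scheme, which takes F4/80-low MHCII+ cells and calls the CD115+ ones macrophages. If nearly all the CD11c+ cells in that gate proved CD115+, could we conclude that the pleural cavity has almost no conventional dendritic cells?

**Best answer:** You would be inferring an absence from one identity marker, carried into a new site. Wherever another group shares that marker, it disappears into the named group's total. In Listeria typing, some strains give the PCR bands of a different serotype, so their own serotype is undercounted until an independent method identifies them.

Your dendritic cells could be hidden in the same way. In resting peritoneum, CD115+ CD11c+ cells comprise both monocyte-derived macrophages and apparent dendritic cells. For the pleura that is only a suspicion, but it prevents your conclusion.

The peritoneal solution is intracellular RELMα, because CD64 and CD206 don't resolve the mixture. Stain the surface cold, fix, permeabilise, and threshold RELMα against a matched fluorescence-minus-one control. Provisionally count positive double-positive cells as macrophages and negative ones as dendritic cells. Then validate that split in the pleura. If it holds, the positive fraction should depend on CCR2, which monocytes need, and the negative fraction on Flt3L, which dendritic cells need.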